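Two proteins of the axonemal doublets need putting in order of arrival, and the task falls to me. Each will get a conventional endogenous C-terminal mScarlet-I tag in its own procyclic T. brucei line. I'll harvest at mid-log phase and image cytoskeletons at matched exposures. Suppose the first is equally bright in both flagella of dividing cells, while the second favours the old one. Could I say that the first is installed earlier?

The ordering assumes that marking each protein leaves its arrival time alone. But a marker that displaces part of a gene's controls, or gets in the way of its product, can shift that time. Treating both genes identically doesn't cancel the error, because they may depend on those controls to different degrees.

Both of mine will lose their 3′ untranslated regions (UTRs), where much trypanosome regulation resides, and both proteins will gain a bulky end. They might naturally arrive together, late, with only the first brought forward by tagging. I would then have invented a two-stage assembly pathway.

The even signal is thus the weak link. A C-terminal tag in T. brucei can abolish a late protein's bias towards the old flagellum even though the axoneme is still properly labelled. This is known from just one complex, and whether UTR replacement or altered interactions is responsible remains open. With these lines alone, I could write that the first fusion enters growing axonemes, and that later addition of the native protein is not excluded.

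To go further, I'll tag both proteins N-terminally with the same fluorophore, preserving their own 3′ UTRs. I'll compare new-to-old intensity per micrometre, after background subtraction, across new flagellum lengths in all four lines. If the order holds with either terminus tagged, I can propose it. If the first protein now favours the old flagellum too, I'll need antibodies on untagged cells before claiming any order.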